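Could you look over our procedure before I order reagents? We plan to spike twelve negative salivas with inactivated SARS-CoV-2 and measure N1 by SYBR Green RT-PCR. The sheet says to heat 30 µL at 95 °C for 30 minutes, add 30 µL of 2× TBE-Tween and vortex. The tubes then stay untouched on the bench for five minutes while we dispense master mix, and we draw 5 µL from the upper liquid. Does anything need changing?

Your procedure can stay as it is. The step I looked at most closely was the vortexing, because heated, buffered saliva spiked with this virus gives later Ct values, and sometimes false negatives, when it is mixed immediately before transfer. That problem requires the sediment to be in suspension as you pipette. Your tubes stand for five minutes after vortexing and you sample from the top, so the vortex simply does its proper job of blending saliva and buffer.

Run it in this order:

1. Spike the twelve salivas individually, and heat 30 µL of each at 95 °C for 30 minutes.
2. Add 30 µL of 2× TBE-Tween and vortex as written.
3. Leave the tubes at room temperature for the full five minutes, even if you finish dispensing early.
4. Deliver 5 µL of upper liquid into 15 µL of master mix. Mixing within the reaction well is fine. Should you stir up the bottom of a sample tube, wait for it to settle again.
5. Cycle with your usual controls and record Ct for each saliva.

The effect of last-moment mixing is not the same in every lab, and you can see whether it applies in yours with a few spare wells. Prepare extra portions of the salivas spiked at about a million genome copies per mL, then heat, buffer and divide them. Load one half settled and the other freshly mixed, in replicate on the same plate. If mixing consistently delays or removes the signal in any of them, your assay is susceptible.

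Even with your handling, around one spiked saliva in ten reads negative while RNase P still amplifies, so an occasional miss is no reason to blame the vortex. Order the reagents and follow the sheet unchanged.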